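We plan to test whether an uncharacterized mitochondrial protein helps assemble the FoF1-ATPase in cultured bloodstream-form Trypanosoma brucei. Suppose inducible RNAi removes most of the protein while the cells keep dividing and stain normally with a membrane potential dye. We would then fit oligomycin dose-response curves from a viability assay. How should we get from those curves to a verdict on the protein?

Start from what keeps the mitochondrion polarized. The ADP/ATP carrier brings ATP in, and the ATPase hydrolyzes it. A cell short of complexes probably has little reserve, leaving it vulnerable to inhibition at either step. For each inhibitor, that vulnerability is measured as:

Shift = uninduced IC50 / induced IC50.

The two steps give unequal signals. Strong knockdown of the structural subunit Tb1 or OSCP yields only about twofold with oligomycin, but tenfold or more with the carrier inhibitor carboxyatractyloside. Oligomycin alone could therefore miss your protein. Those knockdowns also lose about half their carrier, which may contribute to the larger shift, so an assembly factor might behave differently.

Titrate both drugs, including parental cells with and without inducer to measure scatter. Whatever the curves show, blot for the carrier and examine the ATPase on blue native immunoblots.

If monomers and dimers decline and free F1 rises, conclude that complexes are lost and pursue the assembly role. If only the carrier declines, follow up the carrier. If curves and blots are all unchanged, record no detectable defect at this depth of knockdown.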